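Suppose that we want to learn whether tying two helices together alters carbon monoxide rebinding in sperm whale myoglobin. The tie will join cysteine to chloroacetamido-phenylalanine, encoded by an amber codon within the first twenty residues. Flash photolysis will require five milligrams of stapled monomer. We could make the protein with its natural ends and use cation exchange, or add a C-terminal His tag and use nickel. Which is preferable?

Truncation usually decides this choice, but a fragment of under twenty residues cannot form a globin and is easily removed. More important is that both routes handle a molecule equipped to make a permanent bond. If that bond forms between molecules, no later polishing recovers the intended product.

For this myoglobin chemistry, the tagged route can give dimers and oligomers even at suitable sites, an effect that is still unexplained. We would lose monomer, and might decide that these helices cannot be tied.

We should therefore choose the untagged protein. We purify it on SP Sepharose in 20 mM potassium phosphate, pH 6.0, using 10 to 500 mM NaCl, then concentrate it and incubate overnight near pH 8.5. After that we assess closure by the 36 Da mass loss, and remove any residual dimer on Superdex 75 before photolysis.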